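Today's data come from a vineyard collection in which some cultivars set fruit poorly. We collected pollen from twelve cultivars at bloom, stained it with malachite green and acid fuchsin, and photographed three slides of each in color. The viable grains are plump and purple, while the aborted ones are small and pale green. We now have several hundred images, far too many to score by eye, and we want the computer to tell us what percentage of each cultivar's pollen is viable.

The red channel shows every grain, and the green channel shows stained cytoplasm. Viability is therefore 100 × green count / red count.

You will be tempted to use one minimum particle area, low enough to catch the aborted grains. But in some cultivars, viable grains carry little fuchsin-stained blobs, probably expelled cytoplasm. These register only in green, so they raise your numerator and leave your denominator alone. With f counted blobs per viable grain, you report the true value times (1 + f). One blob per five viable grains would turn 60% into 72%, and all three slides could agree on that wrong answer.

So begin by looking for blobs in the raw images of every cultivar. Split the channels and threshold red and green separately. Dilate, fill holes, erode, and run a watershed to separate touching grains. Then classify some aborted grains, viable grains, and blobs by hand across the cultivars, and measure their areas.

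Now comes the step that matters most. Give each channel its own minimum. In red, go below the smallest aborted grain. In green, go just below the smallest viable grain of your smallest-grained cultivar. You lose no aborted grains, because red counts them.

Keep the other limits generous. Starting values for grapevine are 60–800 pixels² in red, 100–800 pixels² in green, and circularity of 0.40–1.00, but derive the areas again for your optics. Count about 1,000 grains per sample, at roughly 30–280 per image, and sum the counts before dividing.

The gain from the higher minimum has not been measured separately, so run both green settings and see what disappears. On overlays, every green object should be a whole grain also counted in red. Compare with manual counts within each cultivar, since pooling can hide a bias. If blobs are as large as viable grains, count by hand. Finally, remember that a stained grain will not necessarily germinate.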